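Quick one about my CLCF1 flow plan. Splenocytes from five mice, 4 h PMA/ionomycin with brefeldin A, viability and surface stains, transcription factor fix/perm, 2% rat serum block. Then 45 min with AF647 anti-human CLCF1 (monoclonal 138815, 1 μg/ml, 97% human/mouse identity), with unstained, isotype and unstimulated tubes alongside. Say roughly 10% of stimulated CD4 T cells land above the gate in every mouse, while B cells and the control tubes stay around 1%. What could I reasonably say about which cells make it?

The first consideration is whether an antibody against human CLCF1 sees the mouse protein. A single substitution can spoil a monoclonal epitope, but 97% identity leaves only a handful of differing residues, so the epitope is probably conserved. Failure to bind would also give blank staining, which would not explain a reproducible, stimulation-dependent population in one lineage. That concern carries little weight with this result.

The opposite possibility is that activation makes cells stickier or more autofluorescent. To account for the finding, this would have to raise the positive fraction about tenfold in CD4 cells while sparing B cells, which also respond to PMA and ionomycin. Dead cells are excluded, four hours allows little enlargement, and an isotype run on stimulated cells and gated on CD4 would reveal general stickiness. Binding to a different induced protein is not strictly excluded, but nothing here points to it. CLCF1 mRNA in sorted cells would provide independent support.

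The reasonable reading is that a subset of splenic CD4 T cells, about 10% against a 1% background, produces CLCF1 detectable by intracellular staining after PMA/ionomycin stimulation. B cells and unstimulated cells show no detectable production under these conditions. This measures capacity after strong stimulation, so it leaves open what happens in vivo, whether B cells respond to other stimuli, and whether other spleen populations contribute. Adding CD44, IFN-γ and FoxP3 would help identify the producing subset.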